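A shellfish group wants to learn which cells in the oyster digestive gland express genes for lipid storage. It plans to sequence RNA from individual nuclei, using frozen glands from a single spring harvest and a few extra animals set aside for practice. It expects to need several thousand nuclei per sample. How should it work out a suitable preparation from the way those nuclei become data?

Compare extraction with and without detergent on the practice glands before choosing either.

Each expression profile requires a nucleus that has left its cell and survived. For a given mass, therefore:

Intact nuclei recovered = nuclei present × fraction released × fraction surviving and recovered.

Detergent is added to raise the first fraction. If we assume that freezing and thawing already frees most nuclei, it has little to add and might lower the second. That assumption is unproven. The practical evidence comes from frozen whiteleg shrimp hepatopancreas, where mincing alone gives intact-looking nuclei and Tween-20 preparations come out unusable, possibly for other reasons. In oysters, detergent remains the usual choice.

Matched pieces contain similar numbers of nuclei per milligram, so counting compares the product of the two fractions directly. Split tissue from two or three animals between cold buffer with and without 0.03% Tween-20. Mince for one minute, pipette for one, strain at 40 and 20 µm, wash identically, and divide intact nuclei by starting mass.

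The equation says nothing about RNA quality. Keep detergent if it does at least as well, and commit the harvest only after an RNA check and a small sequencing run, holding spares back.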